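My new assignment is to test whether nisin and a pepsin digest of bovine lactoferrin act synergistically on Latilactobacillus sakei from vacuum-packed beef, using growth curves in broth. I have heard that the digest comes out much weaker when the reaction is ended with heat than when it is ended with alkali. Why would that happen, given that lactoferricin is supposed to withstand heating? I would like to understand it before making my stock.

The gap is real, about twentyfold for one L. sakei strain at least, but its cause is unresolved. Heat may damage something. Alternatively, raising the pH may boost potency, perhaps through folding or solubility. Lactoferricin's stability cannot settle this, because the digest's activity probably rests on more than that free peptide. Whichever explanation holds, alkali gives the stronger digest, and I want that as my baseline for synergy. I will skip the 15 minutes at 80 °C, slowly add 1 M NaOH to pH 8.0, and match the added salt in my nisin-only controls.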